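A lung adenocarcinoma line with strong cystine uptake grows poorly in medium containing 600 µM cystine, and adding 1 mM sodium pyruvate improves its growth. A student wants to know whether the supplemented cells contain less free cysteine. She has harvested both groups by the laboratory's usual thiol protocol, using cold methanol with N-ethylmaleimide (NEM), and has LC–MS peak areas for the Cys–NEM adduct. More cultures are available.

A Cys–NEM peak represents free cysteine plus cysteine released from reversible adducts during extraction. Pyruvate holds cysteine as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC), and even 0.5 mM NEM draws it back out by consuming the free form. A real decrease can therefore vanish completely.

The student should extract without NEM and measure 1DC and 3GC, the irreversible conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate, respectively.

She needs parallel six-well cultures for plain extraction, NEM extraction and cell volume. The plain solvent is 80% methanol, and the capping solvent also contains 0.5 mM NEM and 2 mM ammonium formate at pH 7. Standards are made by incubating 2.5 mM labelled cysteine with each triose phosphate separately, at 1 mM, for an hour at 37°C, then adding ten volumes of capping solvent.

After two ice-cold saline washes on ice, each well is scraped into 500 µL of its solvent and centrifuged at 17,000 × g for five minutes at 4°C. Then 350 µL of supernatant is vacuum-dried, redissolved in 40 µL of 80% methanol per µL of cell volume, vortexed and recentrifuged. Standards are spiked equally, leaving an unspiked aliquot for 2MTDC because they contain NEM.

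On alkaline ZIC-pHILIC, both conjugates appear at m/z 194.0482 in positive mode, with 1DC slightly earlier. Retention and fragmentation must match the standards, since carboxyethylcysteine is isomeric. Each area is divided by its standard's and expressed relative to controls. Lower conjugates, higher 2MTDC (190.0180, negative) and undiminished Cys–NEM (247.0747, positive) indicate sequestration.

Triose phosphates and spent medium must also be measured, because reduced precursors or increased export can lower the conjugates. These accumulating surrogates give no concentrations and may miss rapid changes. Their validation is narrow and indirect, so she should confirm that they rise across 50–800 µM cystine and fall with 0.5 µM erastin.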